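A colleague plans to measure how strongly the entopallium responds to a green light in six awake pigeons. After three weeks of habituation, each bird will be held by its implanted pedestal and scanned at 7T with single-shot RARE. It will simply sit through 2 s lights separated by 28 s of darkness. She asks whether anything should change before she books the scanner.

The plan assumes that the birds will watch, but well-habituated pigeons can close their eyes and look asleep. She should record eye video during light-only runs and keep her design if eyes stay open and responses are stable. If they doze, water is the first remedy to try, since drinking leaves head motion and temporal signal-to-noise nearly unchanged with her sequence. Provided a combined response suits her, she should get approval for overnight water deprivation, deliver 0.2 ml with each light, confirm open eyes, and report the measurement as light plus water.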